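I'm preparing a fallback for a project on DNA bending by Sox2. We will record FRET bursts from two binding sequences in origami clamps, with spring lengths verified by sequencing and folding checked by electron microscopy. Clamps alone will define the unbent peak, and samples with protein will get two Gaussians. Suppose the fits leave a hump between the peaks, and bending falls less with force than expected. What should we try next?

Most people would blame badly built clamps, but your sequence and folding checks should catch those.

I would start from the fact that every sample containing the binder also contains the scaffold. When two things are never separated, whatever they produce jointly is indistinguishable from the binder's action on its target, however clean the scaffold looks by itself.

For you these are Sox2 and origami. TATA-binding protein on origami can yield an unexplained middle population that doesn't appear on plain DNA. Extending that to Sox2 is a guess, but it could account for both disappointments. Two Gaussians would have to stretch over three populations, and events wrongly assigned to the bent one would matter most where bending is scarce. You might conclude that Sox2 resists force unusually well, or pauses halfway.

Your next experiment should be Sox2 with both labelled sequences as free duplexes, alongside duplex-only samples and a clamp cut at the spring to remove tension. Keep buffer, concentrations and burst selection the same. A carrier-associated hump should vanish on the duplexes and persist on origami for both sequences at all forces, zero included. Given that pattern, refit with a third Gaussian whose area is held constant, exclude it from the bent fraction, and confirm that one value gives acceptable residuals throughout. Don't dismiss it on position alone, since real bent complexes can lie near E = 0.4. Should the duplexes show it too, or should it change steadily with force, let the area vary and look into dye effects, a true intermediate or fast exchange.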